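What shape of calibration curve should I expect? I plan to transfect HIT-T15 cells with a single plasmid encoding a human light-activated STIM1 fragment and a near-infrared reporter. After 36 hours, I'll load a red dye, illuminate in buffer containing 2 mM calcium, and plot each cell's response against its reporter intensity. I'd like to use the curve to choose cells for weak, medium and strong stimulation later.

Your horizontal axis counts just one of two proteins needed for the response, and the cell sets the other. The familiar rise to a plateau assumes that, once the second protein is fully occupied, spare copies of the first do nothing. If they interfere, or disturb the resting state, the curve can turn downward.

Here you're counting actuator, while Orai goes unmeasured. Forcing a saturating fit onto those points could leave your "strong" group receiving the weakest calcium signal.

Reasoning alone can't give the direction, but in HIT-T15 it is known: expect a negative slope, with dim positive cells responding more than bright ones. This happens even though almost all expressing HEK293T cells respond. It probably reflects too much actuator for the available channel, though the mechanism hasn't been tested and the steepness is uncertain.

Collect the entire range, including barely detectable cells and flat traces. Use an unstimulated F0 and calculate (F − F0)/F0 at one time, initially about 100 seconds. Look at the scatter before fitting, and test the correlation two-sided. Also plot resting calcium against intensity, since a raised F0 reduces the normalized response. Assign your groups from the measured curve. If you need bright cells to respond well, put human Orai1 on the actuator's transcript. Expect that to make responses largely independent of brightness, and count restored responses as success even if the line is flat.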